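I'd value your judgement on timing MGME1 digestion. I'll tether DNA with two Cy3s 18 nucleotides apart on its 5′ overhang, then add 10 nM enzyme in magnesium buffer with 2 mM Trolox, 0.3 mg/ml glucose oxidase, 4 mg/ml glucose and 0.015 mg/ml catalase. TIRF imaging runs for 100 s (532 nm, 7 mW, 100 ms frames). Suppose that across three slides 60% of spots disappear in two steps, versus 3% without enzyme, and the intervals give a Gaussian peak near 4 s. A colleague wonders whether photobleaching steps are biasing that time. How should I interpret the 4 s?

A bleached Cy3 and a released Cy3 look the same, so what I need to know is how often bleaching would happen on this timescale. Your no-enzyme slides give an estimate. If 3% of spots lose both dyes in 100 s, each dye has roughly a 17% chance of bleaching during the movie, which implies a lifetime of around 500 s. The chance that the second dye bleaches during a 4 s interval, cutting it short, is then under 1%.

What about the first step being a bleach and the second a cleavage? That will happen occasionally while a molecule waits for enzyme, but those intervals would be broadly spread. So would the pure bleaching events, which amount to at most about 3 in every 60 two-step traces. Neither would build a peak at 4 s or appreciably move one.

The shape fits that reasoning. Independent bleaching gives roughly exponential intervals, whereas a peak well away from zero is what I'd expect when an enzyme passes through several successive steps between releasing one dye and the next. And because the clock starts at the first dye's loss, the initial wait for binding isn't included.

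So I'm satisfied that bleaching is too slow to matter here. I'd read the 4 s as the typical time MGME1 takes to digest the 18 nucleotides between the labels, an average of about 4.5 nucleotides per second under your conditions.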